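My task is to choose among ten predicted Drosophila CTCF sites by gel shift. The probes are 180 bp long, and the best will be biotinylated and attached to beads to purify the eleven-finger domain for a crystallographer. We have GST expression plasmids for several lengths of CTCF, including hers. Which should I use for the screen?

Using her construct would mean testing a piece of a protein, and pieces can lose affinity when deprived of the structure around them. Fly CTCF's fingers can leave genuine sites unshifted, possibly because they lack outside contacts or fold less well. If I were cataloguing CTCF sites, I would need full-length GST-CTCF from E. coli, and couldn't trust a fingers-only negative.

Some of these ten may well be missed in just that way. But the beads have to catch the fragment itself, so a site that binds only the whole protein is useless to us. Passing over it is the correct decision.

I'll therefore screen with her finger construct alone, incubating for 15 minutes at room temperature with the usual GST, known-site and unrelated-probe controls. The probe that shifts specifically at the lowest protein concentration goes on the beads.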